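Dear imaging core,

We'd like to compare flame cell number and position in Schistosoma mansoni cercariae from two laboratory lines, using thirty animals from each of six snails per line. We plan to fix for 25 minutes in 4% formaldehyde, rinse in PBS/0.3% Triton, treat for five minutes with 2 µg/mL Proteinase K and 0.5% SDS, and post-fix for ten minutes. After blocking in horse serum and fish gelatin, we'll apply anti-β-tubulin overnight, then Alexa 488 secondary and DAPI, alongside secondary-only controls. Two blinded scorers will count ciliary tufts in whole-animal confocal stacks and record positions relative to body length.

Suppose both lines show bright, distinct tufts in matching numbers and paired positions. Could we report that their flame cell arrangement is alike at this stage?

Let's work out how two lines could look alike in these stacks while really differing. One route is incomplete staining, because the cercarial glycocalyx and tegument resist antibodies, and we might see only the accessible cells in each line. However, the detergent and protease steps address that barrier, and poor penetration should give dim tufts, missing partners and counts that fall with depth. Bright, consistently paired tufts across 180 animals per line argue against it. Overdigestion should likewise produce ragged, variable losses, and detached tails would be obvious in whole-animal images.

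Next comes our ruler. Cercariae contract, and the lines might shrink differently during fixation. Dividing by body length removes uniform shrinkage but leaves uneven contraction uncorrected. Still, that would tend to create a difference or add scatter. To manufacture agreement, it would have to offset a real displacement at each affected pair, which is implausible.

Then we should ask what the antibody identifies. Tubulin also occurs in nerves, sensory endings and ciliated stretches of the excretory ducts, and secondary-only controls cannot distinguish those from flame cells. Nerves and surface endings look quite different from compact internal tufts in a confocal stack. Duct cilia are the closer mimic and could inflate the absolute count in both lines. Could they conceal a difference, though? One line would have to lack a flame cell and gain a similar duct tuft in nearly the same place. Totals alone might allow that substitution, but matching mapped positions leave little room for it. Gland autofluorescence is diffuse by comparison and would appear in the controls.

I'm fairly confident we can go ahead as planned and, given that result, report that flame cell arrangement, as seen by tubulin-labelled tufts, is alike in cercariae of these two lines. The remaining risk is a positional shift smaller than the scatter between animals, which would not overturn a description of the same basic arrangement at this stage.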